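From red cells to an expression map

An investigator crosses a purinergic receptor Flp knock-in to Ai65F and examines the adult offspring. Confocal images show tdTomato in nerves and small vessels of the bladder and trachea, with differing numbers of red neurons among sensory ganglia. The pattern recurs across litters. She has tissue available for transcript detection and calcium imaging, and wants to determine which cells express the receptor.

A cell can become red by two routes. Flp can remove the stop cassette, or the reporter, which has its own promoter, can be active without Flp. For one cell type in one organ, let r be the fraction recombined by Flp and b the chance that a remaining cell is red anyway. The labeled fraction is then

L = r + (1 − r)b.

Reading red as expression assumes that b is zero. In Ai65F vessels of the trachea, bladder and gut, b can be substantial, so these vessels are probably background. More litters simply reproduce b, and anti-DsRed detects the protein from both routes. The procedure follows from this.

1. Set r to zero by imaging reporter-only mice, matching copy number, staining and exposure. Since b varies by organ, examine every organ being mapped.

2. Since b also varies by cell type, compare genotypes separately for nerves and vessels.

3. Where L resembles b, the data require no contribution from Flp. Exclude that labeling and explain why. Expression there would need independent evidence, such as in situ hybridization.

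4. Recombination is permanent, so r includes past expression. However, leak also yields red cells without adult transcript. Consider developmental history only after establishing Flp dependence.

5. Expression does not guarantee recombination, so assay red and dark cells in each tissue. If D cells are both red and assay-positive, predictive value is D divided by all red cells, and sensitivity is D divided by all assay-positive cells. The first can be high while most expressing cells remain dark, so missing label need not mean absence.

6. For sparse labeling, repeat the functional assay in intact tissue to exclude culture artifacts, and try another reporter. Persistent sparseness points to the driver.

Evidence for vascular background is qualitative and comes from one laboratory, so b must be measured locally. If matched control vessels are clean, investigate the signal as driver-dependent.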